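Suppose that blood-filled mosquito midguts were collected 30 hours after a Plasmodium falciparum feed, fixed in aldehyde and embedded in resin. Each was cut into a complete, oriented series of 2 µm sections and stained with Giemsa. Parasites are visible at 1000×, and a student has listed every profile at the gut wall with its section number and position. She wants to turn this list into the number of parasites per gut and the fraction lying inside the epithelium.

Begin with how a parasite becomes an entry. If a gut holds N parasites and each is detected with probability p, the expected number found is pN.

With the anti-Pfs25 antibody 32F71, paraformaldehyde can apparently drive p close to zero for ookinetes. The count then approaches zero whatever N is. An uninfected control has N = 0, so it says nothing about p.

These guts met aldehyde too, but their parasites are recognised by dye uptake and shape. No epitope has to survive, and a complete series samples the whole wall. Ordinary counting therefore applies.

A parasite crossing k sections generates up to k entries. Link profiles at matching positions in neighbouring sections, and count each linked set once. Assign each set to one of three classes: A for parasites at the wall that have not entered, B for those within the epithelium, and C for oocysts.

The total at the wall is A + B + C, and the fraction inside the epithelium is B/(A + B + C). Calculate both for each gut, with no correction for fixation.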